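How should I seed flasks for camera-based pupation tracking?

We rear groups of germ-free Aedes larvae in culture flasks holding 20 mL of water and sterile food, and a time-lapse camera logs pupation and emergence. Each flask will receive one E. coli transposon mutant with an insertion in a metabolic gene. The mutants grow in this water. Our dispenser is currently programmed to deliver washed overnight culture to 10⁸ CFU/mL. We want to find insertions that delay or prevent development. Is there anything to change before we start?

Change the dose to about 10³ CFU/mL. At 10⁸, mutants with substantial defects can support normal development, leaving the camera nothing to detect. The probable reason is that larvae digest the inoculum, which carries nutrients made in rich medium. From a small inoculum, almost all the bacterial biomass must be produced on the larval food.

Serially dilute a washed 10⁹ CFU/mL suspension 10,000-fold, include 200 µL in each final 20 mL, and plate to verify. Support for this dose is limited and comes from individual wells, so first try wild type in your flasks at 10³, 10⁴, 10⁶ and 10⁸, beside axenic controls. Screen every mutant at the lowest reliable dose with equal food, keeping 10⁸ flasks as a rescue comparison.

Images cannot tell you whether a strain established, so count CFU in water over time and in washed larvae, including fourth instars. Complement mutants that impair development despite normal counts, and retest those with low counts at intermediate doses. Include both flask and experiment as random effects in your binomial model of emergence.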